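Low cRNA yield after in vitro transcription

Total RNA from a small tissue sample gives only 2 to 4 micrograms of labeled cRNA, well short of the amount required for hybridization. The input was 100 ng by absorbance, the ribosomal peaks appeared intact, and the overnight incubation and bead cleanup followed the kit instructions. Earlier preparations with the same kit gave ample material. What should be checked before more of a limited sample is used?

My first suspect is less RNA than you think, because absorbance overreads dilute samples and counts DNA and phenol. Remeasure by RNA fluorometry and adjust the input. An A260/230 well below 1.8 may indicate inhibitors, which a small-volume cleanup removes.

Next, run 100 ng of the kit's control RNA, saving an aliquot before bead cleanup for electrophoresis. Good final yield points to your sample. Little product before cleanup implicates reagents or incubation, so replace aging enzymes, redissolve buffer precipitate at room temperature, and check the block and lid temperatures. Loss during cleanup suggests overdried beads or weak ethanol, so dry briefly and prepare fresh wash.

Keep the existing cRNA at minus 80°C. If RNA is short, switch to a pico-input kit for every sample being compared.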